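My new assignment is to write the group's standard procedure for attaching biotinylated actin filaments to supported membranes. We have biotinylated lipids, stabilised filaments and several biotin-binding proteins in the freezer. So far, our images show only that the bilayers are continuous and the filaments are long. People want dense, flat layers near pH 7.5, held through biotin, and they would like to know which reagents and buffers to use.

My first instinct is to specify high salt throughout and trust biotin to bind anyway. But a negatively charged filament has to approach the linker first, and salt changes that approach. A single buffer for every linker would leave some people with bare membranes.

I will therefore specify pairs. Avidin is positive, so it gets 50 mM KCl to preserve the attraction that 1 M would largely erase. Native streptavidin is negative, so it gets 0.5–1 M to weaken repulsion. Neutravidin is closer to neutral and can have either 50 mM or 1 M. I must read the labels, as some recombinant streptavidins may act like neutravidin.

Users will add 10–100 nM actin in ten-minute rounds until coverage stops increasing, rinse in loading buffer, and verify retention under imaging conditions.

Specificity gets a separate chamber with biotin-blocked linker. Heavy binding there means moving to neutravidin.

The basis for these pairs is mainly qualitative. Anyone using intermediate salt, charged lipids or another pH should first try several salt levels with blocked controls.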